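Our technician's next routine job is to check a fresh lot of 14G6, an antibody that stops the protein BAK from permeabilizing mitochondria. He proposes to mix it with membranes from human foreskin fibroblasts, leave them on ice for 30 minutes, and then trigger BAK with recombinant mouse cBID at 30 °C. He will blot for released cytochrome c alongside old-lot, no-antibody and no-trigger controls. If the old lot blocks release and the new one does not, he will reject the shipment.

Blaming such a failure on the ice would excuse a bad lot. Cold pre-incubation shortchanges 14G6 when fibroblast membranes carry mouse BAK, which needs 30 °C for efficient blocking. Here the mouse protein is merely the trigger. The antibody's target is human BAK, and in these membranes it is blocked after pre-incubation on ice.

The proposal is therefore a fair test. He should keep the cold step, add cBID afterward, and reject the new lot if it fails where the old one succeeds.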